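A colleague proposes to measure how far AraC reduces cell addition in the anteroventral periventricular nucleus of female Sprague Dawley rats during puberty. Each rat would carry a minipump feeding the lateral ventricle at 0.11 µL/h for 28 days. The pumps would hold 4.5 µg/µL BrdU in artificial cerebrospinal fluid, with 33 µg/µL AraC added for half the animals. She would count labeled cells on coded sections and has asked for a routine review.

Sharing one pump would be misleading for a lateral target such as the medial amygdala, where ventricular BrdU labels few cells and ventricular AraC makes little difference to counts. Her nucleus borders the third ventricle, however, and this regimen both labels abundant cells there and lowers their number in rats of this strain, sex and age. She should calculate the reduction as 1 − (mean AraC count ÷ mean control count) and choose group sizes to detect a fall of roughly a third. I recommend approving the plan as written.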